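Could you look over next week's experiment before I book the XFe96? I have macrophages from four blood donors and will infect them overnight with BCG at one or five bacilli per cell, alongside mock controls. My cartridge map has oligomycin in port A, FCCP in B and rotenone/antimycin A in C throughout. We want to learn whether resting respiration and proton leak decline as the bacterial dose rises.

Load vehicle into port B for six or more matched wells per donor and dose, including mock. Their mean normalized minimum after port C is that group's non-mitochondrial rate. Take it away from the final baseline reading to get resting respiration, and from the lowest oligomycin reading to get leak.

Your present map could exaggerate the dose response. At high bacterial loads, oxygen uptake after FCCP and the final inhibitors can overshoot baseline, driving both results below zero. This is not widely documented, so overlay the two sets of traces at each dose.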